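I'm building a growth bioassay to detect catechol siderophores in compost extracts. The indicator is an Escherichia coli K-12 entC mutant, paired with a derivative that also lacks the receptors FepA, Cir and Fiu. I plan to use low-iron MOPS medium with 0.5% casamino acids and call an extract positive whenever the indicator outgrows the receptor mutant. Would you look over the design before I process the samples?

Your rule could call plain water positive. Commercial casamino acids can carry catechol-like compounds that deliver iron to cells with a suitable transporter, giving the indicator a lead before any extract arrives. This is supported in staphylococci, and whether your receptors recognize the material needs testing.

Leave out the extracts at first. Grow washed cells of each strain in four media: base alone, base with casamino acids, and each of those with 20 µM FeCl₃. Suspect the supplement if it favors the indicator and iron abolishes that advantage, then confirm by receptor complementation.

K-12 ordinarily grows without amino acids, so the simplest fix is to omit them. If iron-replete yield is too low, use the smallest sufficient amount of purified amino acids and repeat the check. Proceed when both strains grow poorly without ligand, both grow with excess iron, and enterobactin rescues only the indicator.

Score each strain by its blank-corrected OD with extract minus that without. A positive extract gives a gain that diminishes in the receptor mutant and is restored by complementation.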